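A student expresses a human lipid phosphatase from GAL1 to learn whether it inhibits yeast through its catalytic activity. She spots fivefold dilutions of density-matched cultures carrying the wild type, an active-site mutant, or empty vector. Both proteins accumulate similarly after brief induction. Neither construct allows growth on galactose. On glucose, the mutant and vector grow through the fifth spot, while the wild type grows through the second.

Calling the inhibition noncatalytic would mistake a saturated readout for equal activity. Suppose growth falters when expression times specific activity exceeds a threshold T. Let wild-type activity be 1, mutant activity r, leaky expression L, and induced expression H. A plate at expression E separates the constructs only when rE < T < E. For a potent enzyme, rL < T < L can hold while rH > T, so glucose separates them and galactose inhibits both. She should therefore score glucose, where three steps give 5³, or roughly 125-fold, supporting catalytic dependence. The model assumes residual activity, which she can check in vitro.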